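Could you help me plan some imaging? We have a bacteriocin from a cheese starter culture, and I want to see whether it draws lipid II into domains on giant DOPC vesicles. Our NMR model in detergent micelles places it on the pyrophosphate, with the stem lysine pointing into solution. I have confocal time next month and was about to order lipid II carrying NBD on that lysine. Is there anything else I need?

Change the order to lipid II with NBD at the omega end of its isoprenyl tail, leaving the sugars, pyrophosphate and pentapeptide native. Micelles can misrepresent the interface, so your bacteriocin may still engage the stem in a bilayer. If it does, a lysine dye could abolish the domains altogether, however exposed that residue appears. Image vesicles containing about 0.4 mol% tail probe with and without bacteriocin. Because a tail dye can also interfere, check either outcome by atomic force microscopy on bilayers containing 1 mol% unlabelled lipid II, alongside bilayers containing none.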